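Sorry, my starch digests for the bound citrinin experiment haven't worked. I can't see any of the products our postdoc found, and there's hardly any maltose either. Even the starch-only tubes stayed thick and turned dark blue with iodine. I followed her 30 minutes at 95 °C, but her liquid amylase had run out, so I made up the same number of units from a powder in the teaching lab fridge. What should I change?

The powder is almost certainly an amylase that can't survive 95 °C. Her liquid was probably a thermostable bacterial enzyme, whereas teaching labs usually keep fungal or pancreatic amylase, which is rapidly destroyed at that temperature however many units you add. It's an easy substitution to make, and your starch-only tubes show that the digestion failed, so the citrinin products may well still be there.

1. Get a heat-stable alpha-amylase, ideally her exact product, or otherwise one from Bacillus licheniformis. Use her buffer, pH and calcium level, and check the unit definition, as suppliers' assays differ.

2. Meanwhile, read the powder's label and test it. Boil 1% starch in buffer, divide it, and bring tubes to 40 °C and 95 °C before adding enzyme. Include one without enzyme. After 30 minutes, cool them and add iodine, since heat alone removes the blue colour. Digestion only at 40 °C confirms the diagnosis. If both stay blue, the powder is inactive or the buffer is unsuitable.

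3. If the powder works and you can't wait, gelatinise your samples at 95 °C, then cool them before adding it. Use about 50 °C and pH 5 for fungal enzyme, or 37 °C and pH 6.9 with about 10 mM sodium chloride for pancreatic. Start with two hours and extend until iodine stays yellow-brown. The fragment sizes may differ from hers, so look for conjugates with more or fewer glucose units too.

4. Before using real samples, confirm that a starch-only tube turns thin and gives plenty of maltose. Then include one of the postdoc's positive samples, if any remain, to check the LC-MS side.

Keep the failed digests in the freezer. Provided you haven't added solvent or discarded the solids, you can probably reheat and digest them with the right enzyme. Use those to look for the products, but quantify from fresh samples, because extra heating can degrade citrinin further.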